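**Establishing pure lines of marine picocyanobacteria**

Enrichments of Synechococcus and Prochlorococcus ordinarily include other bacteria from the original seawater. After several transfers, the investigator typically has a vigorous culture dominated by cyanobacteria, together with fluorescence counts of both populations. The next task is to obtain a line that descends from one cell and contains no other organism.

Embed live helper bacteria, at 100,000 per mL, in 0.3% agarose medium. Overlay a 0.2 µm filter, promptly apply 10 µL drops containing about one cyanobacterium each, and dry them completely before incubation. The membrane admits the chemical support that cells lose in liquid dilution. Drying prevents the swimming that probably contaminates colonies in pour plates. After four to six weeks, compare colonies per spot with cells delivered, because agreement supports single-cell origin. Not every strain or colony comes clean, so confirm purity by broth culture and DNA staining.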